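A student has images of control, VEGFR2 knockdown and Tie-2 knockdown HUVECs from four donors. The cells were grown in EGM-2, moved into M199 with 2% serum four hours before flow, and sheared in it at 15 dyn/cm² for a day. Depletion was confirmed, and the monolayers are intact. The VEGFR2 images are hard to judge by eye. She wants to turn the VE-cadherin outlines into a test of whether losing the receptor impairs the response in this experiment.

Each outline approximates an ellipse with major axis a, minor axis b and an angle θ to the flow, folded into 0–90°. Stretching raises a/b above one, so that ratio measures elongation. Random orientation spreads θ evenly, so a parallel bin of 0–30° and a perpendicular bin of 60–90° would each hold a third of the cells.

Knockdown shifts these quantities only under conditions in which the cells rely on the receptor. That is a concern in EBM-2 with 2% serum, where HUVECs align and elongate despite VEGFR2 depletion. These cells were sheared in M199, which reveals the dependence even without supplements, and earlier growth in EGM-2 is acceptable. The ordinary comparison therefore applies.

Cells in a channel share their treatment, so reduce over 500 outlines from at least five fields to one mean ratio and two fractions per channel. For each measure, calculate d = knockdown − control within each donor, then t = mean(d)/(SD(d)/√4), with three degrees of freedom. Confirm the expected Tie-2 defect, and report the VEGFR2 differences with confidence intervals.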